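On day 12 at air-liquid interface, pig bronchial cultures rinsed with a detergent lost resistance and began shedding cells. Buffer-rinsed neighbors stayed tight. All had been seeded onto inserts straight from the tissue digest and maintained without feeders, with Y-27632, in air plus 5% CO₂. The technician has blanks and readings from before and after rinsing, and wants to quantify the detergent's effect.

Cell and blank resistances add in series, and membrane area cancels in a ratio. The fraction of barrier remaining is thus (after − blank) ÷ (before − blank). Dividing by the corresponding buffer fraction accounts for rinsing itself.

Spontaneous shedding at this age would be expected from cells expanded for some 30 passages in ambient oxygen, which is why lengthy expansion belongs at 2% O₂. These cells came directly from tissue and have no such history. Calculate the ratio as usual and attribute the extra loss to the detergent.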